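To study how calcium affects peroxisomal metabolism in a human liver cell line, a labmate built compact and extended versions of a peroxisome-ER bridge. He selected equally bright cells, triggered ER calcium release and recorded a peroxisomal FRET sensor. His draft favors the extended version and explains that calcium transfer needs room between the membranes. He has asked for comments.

Most people would start by matching brightness, as he did, but the compact bridge might simply reach peroxisomes poorly. The extended one might also move them beside different ER. He should match cells on bridge fluorescence at peroxisomes and on peroxisome distance from the nucleus.

He should also run both bridges and a non-bridging control under control and ACBD5 siRNA. Native ACBD5 contacts can let both look effective even when only one can rescue their loss. These precautions rest on sparse evidence, so he should check whether his ranking survives them.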